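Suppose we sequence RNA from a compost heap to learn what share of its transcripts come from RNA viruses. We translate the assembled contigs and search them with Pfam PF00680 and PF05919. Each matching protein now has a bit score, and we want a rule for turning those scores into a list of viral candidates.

Each score arises as S = log2[P(protein | profile)/P(protein | background)]. These profiles' training alignments have mixed viral polymerases (RdRps) with reverse transcriptases (RTs), so either family can beat background handsomely, and no threshold reliably separates them.

We therefore need two hypotheses. Divide each source alignment by phylogeny into RdRp and RT groups, and build a profile from each. Subtracting their scores cancels the shared background:

S(RdRp) − S(RT) = log2[P(protein | RdRp)/P(protein | RT)].

Positive differences favour RdRp, so retain those proteins for validation, leaving values near zero unresolved.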